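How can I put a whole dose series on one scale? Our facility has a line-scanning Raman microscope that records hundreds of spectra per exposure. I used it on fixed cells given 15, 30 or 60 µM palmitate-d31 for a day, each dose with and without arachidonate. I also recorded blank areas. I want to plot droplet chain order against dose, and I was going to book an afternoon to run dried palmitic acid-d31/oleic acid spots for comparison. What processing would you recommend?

Spend that afternoon on DPPC-d62/DOPC spots, because the choice of material matters more than the processing. At your top dose without arachidonate, droplets may have an ordered C–D band that the free fatty acid series never matches. Those spots can already be uneven at two parts oleic to one part palmitic, probably because they mix poorly. The liquid ones with more oleic acid give bands that are too broad and too high in wavenumber. The phospholipid pair covers almost the full cellular range, even for droplets made largely of neutral lipid.

Make seventeen mixtures in chloroform, with DOPC/DPPC-d62 ratios x = 0, 0.5, 1 and so on to 8. Dry them on calcium fluoride and collect around ten locations from each at room temperature, keeping your slit and grating settings. Check wavenumber calibration along the line, since an instrumental shift could pass for a change in order. Make sure locations agree and that the standards overlay droplets both with and without arachidonate.

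Trim the standards to 2000–2300 cm⁻¹, subtract their slopes and normalize them. At every wavenumber ν, regress intensity against x using piecewise cubic Hermite polynomials with knots at 0, 2, 4, 6 and 8. Call the result y(x). Exclude dim pixels and fit the rest by least squares to αy(x) + βb + γν + δ, using your blank as b and requiring α, β ≥ 0.

Plot x against dose as an order index. Heavily palmitate-loaded droplets should sit near 0, with other cytoplasm usually around 2–4. Look closely at residuals at 0, and mark droplets that peak below pure DPPC-d62 as out of range. They are probably more ordered than the fit says.

Converting to gauche/trans ratios is optional and requires bilayer simulations fitted to p + rxⁿ/(q + xⁿ). The ratio plateaus just above 0.4, so avoid interpreting differences at high x. Validation is limited to fixed HeLa cells and is largely visual, so use replicates to decide what counts as a match on your system.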